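A pharmacologist might reasonably assume that an antibiotic which barely crosses the gut wall will spare gut bacteria when injected. In rats, though, repeated abdominal injections of vancomycin lower bacteria-related metabolites much as oral doses do, possibly by way of bile. Using injected rats as the baseline can thus understate the microbial effect. Any control that is itself an intervention may carry part of the answer away with it.

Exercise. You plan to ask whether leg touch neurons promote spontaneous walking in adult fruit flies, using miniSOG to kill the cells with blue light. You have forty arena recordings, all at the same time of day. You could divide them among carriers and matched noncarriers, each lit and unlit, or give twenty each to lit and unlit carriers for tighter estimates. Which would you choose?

Solution. In the second design, the sole baseline has received everything except the trigger. Unlit carriers resemble the injected rats, since they are presumed unaffected only because the intended route of action is closed. If the construct reduces walking unaided, extra recordings will sharpen an underestimate, and you may wrongly dismiss the neurons.

Choose the first design. In C. elegans, touch-neuron miniSOG can impair crawling in the dark, which is checked by comparing carriers with transgene-free hermaphrodites left undisturbed on food. The defect is unexplained and inconsistent between laboratories, so flies may or may not share it.

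Allot ten recordings to each group, under quiet conditions in which reduced walking is detectable. Examine unlit carriers against unlit noncarriers first. Then estimate ablation as the lit-minus-unlit difference in carriers, less that difference in noncarriers. If unlit carriers already walk less, treat a null as unresolved and repeat with a weaker or independent line.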